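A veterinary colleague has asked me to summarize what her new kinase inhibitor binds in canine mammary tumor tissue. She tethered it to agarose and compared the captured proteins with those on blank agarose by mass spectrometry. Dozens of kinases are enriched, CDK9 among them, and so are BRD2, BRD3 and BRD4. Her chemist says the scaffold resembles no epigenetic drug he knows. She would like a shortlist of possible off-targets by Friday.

All three BRDs belong on my shortlist as putative direct binders, probably through their bromodomains. Structurally varied kinase inhibitors capture this family, so an unfamiliar scaffold doesn't clear hers. Blaming CDK9 would leave BRD2 and BRD3 unexplained, because they lack the motif that links BRD4 to it.

I have only enrichment, so I'll add that indirect capture isn't excluded. I'll ask her to titrate a BET inhibitor and, separately, a CDK9-selective inhibitor. If the BRDs leave with the former but stay bound while the latter displaces CDK9, that supports my label.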